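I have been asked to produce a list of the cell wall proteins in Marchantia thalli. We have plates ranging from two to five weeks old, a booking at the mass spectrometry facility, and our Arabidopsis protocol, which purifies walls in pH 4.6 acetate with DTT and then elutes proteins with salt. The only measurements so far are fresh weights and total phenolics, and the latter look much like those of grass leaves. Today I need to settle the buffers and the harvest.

A wall proteome comes from whatever protein survives blending, long acidic washes and salt elution. In Marchantia, those proteins probably spend that time beside wall-retained phenolics, polyphenol oxidases and peroxidases. Oxidized phenolics attach to proteins, and mature thalli can give nearly black extracts, so my ordinary phenolics reading is no reassurance. DTT is barely in its reactive form at pH 4.6, and gel filtration won't remove the color later. Above all, I need tris(2-carboxyethyl)phosphine (TCEP), which works in acid, in the buffer before any tissue breaks.

1. I will harvest about 4 g of young or 35–40 g of mature thallus tips per preparation, since old tissue yields roughly a quarter as much protein per gram.
2. I will make 5 mM sodium acetate with 0.4 M sucrose and polyvinylpolypyrrolidone (PVPP), starting at 1%.
3. Just before blending, I will add 10 mM TCEP, 20 mM DTT and protease inhibitors, then readjust to pH 4.6, because TCEP hydrochloride overwhelms this buffer.
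4. I will blend the washed tips in ample buffer for 30 seconds at 4°C and spin at 30,000 g for 15 minutes, repeating with acetate containing 0.6 M and then 1 M sucrose.
5. I will wash the walls extensively with acetate on 25 µm mesh, grind them in liquid nitrogen and lyophilize them.
6. I will extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride in acetate, then pool and desalt.

I expect light brown extracts, with about 30–45% of identifications being predicted wall proteins. Covalently bound proteins will be missed. Support for TCEP amounts to paler extracts and workable proteomics in one species, so I won't promise extra identifications. I will pilot the five-week plates first and look for distinct, reproducible SDS-PAGE bands.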